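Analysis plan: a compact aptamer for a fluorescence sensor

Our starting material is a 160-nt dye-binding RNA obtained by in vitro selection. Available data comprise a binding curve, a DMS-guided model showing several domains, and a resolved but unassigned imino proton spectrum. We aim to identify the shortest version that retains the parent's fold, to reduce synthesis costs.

Boundaries will be chosen from spectra, because probing can miss both helices and essential terminal residues. A misfolded construct will not end the search, since further deletion can remove a mispairing strand and restore the fold.

Screening will begin with symmetric deletions in increments of 10 nt per end, all measured under the parent's conditions. Primers will then be recombined for asymmetric deletions on the same grid, including constructs shorter than any that failed.

A construct will pass if it shows no new imino peak and retains all core peaks. A parent peak will provisionally count as core when any shorter construct reproduces it.

Wherever adjacent constructs bracket a spectral change, including two that fail differently, we will test every intervening length with one end fixed. Coarser sampling could miss a window only one nucleotide wide. We will then attempt to shorten the other end.

The shortest passing construct will undergo imino NOESY comparison and a dye titration, because matching spectra do not establish tertiary structure. This strategy has little validation across RNAs, so we will also check binding in the sensor's magnesium-containing buffer.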